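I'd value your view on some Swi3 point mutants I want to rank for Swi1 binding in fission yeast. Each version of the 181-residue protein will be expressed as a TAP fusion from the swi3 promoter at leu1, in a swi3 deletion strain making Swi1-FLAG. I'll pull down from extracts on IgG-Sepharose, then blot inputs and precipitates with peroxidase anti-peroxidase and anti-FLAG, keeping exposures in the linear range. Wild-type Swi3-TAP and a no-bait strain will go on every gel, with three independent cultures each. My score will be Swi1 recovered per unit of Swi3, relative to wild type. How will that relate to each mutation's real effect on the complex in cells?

Let's start with what makes each band. Peroxidase anti-peroxidase detects the tag's protein A, and anti-FLAG detects Swi1. Protein A can also bind the anti-FLAG antibody, but Swi3-TAP runs at roughly 40 kDa and Swi1 above 100 kDa, so we can separate them. If a mutant bound nothing, we would see bait with Swi1 at the no-bait level.

Could the tag create mutant differences? It is about as large as Swi3, but every version carries it, and wild type shows whether the tagged protein binds. To reorder our ranking, it would have to interact substantially with particular substitutions. That is possible, but nothing here suggests it is likely.

Could abundance mislead us? Dividing by recovered bait handles unequal capture, and our inputs will expose any mutant with markedly reduced Swi3 or Swi1, whose score we would interpret alongside that loss. With endogenous Swi3 deleted, no untagged competitor hides binding.

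We should therefore expect the score, after no-bait subtraction, to rank the mutations' effects on the complex reasonably faithfully, with tolerated changes near one and disruptive ones near zero. It measures complex surviving extraction and washing, so weak binders may look somewhat worse than in cells, but the plan suits your ranking.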